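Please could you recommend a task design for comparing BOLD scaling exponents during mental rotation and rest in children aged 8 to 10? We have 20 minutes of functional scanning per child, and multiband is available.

I would use four continuous five-minute runs, two of rotation and two of rest. Scaling estimates need unbroken recordings, and five minutes is manageable at this age.

1. Counterbalance the order, using rest, task, task, rest for half the children and the reverse pattern for the others.
2. Show pairs of animal pictures rotated by 45 to 180 degrees, with a same or mirrored judgement. Make trials self-paced, with a six-second limit and brief jittered gaps, since fixed pacing adds a spectral peak.
3. Use eyes-open fixation for rest.
4. Acquire with a TR of about 0.8 s, multiband 4 to 6 and 2.5 to 3 mm voxels, giving 375 volumes per run.
5. Run detrended fluctuation analysis on regional signals, using windows of about 10 to 60 s in both conditions. Estimate each run separately, then average.
6. Practise in a mock scanner, aiming for about 80% accuracy. Include motion as a covariate and replace or exclude bad runs, since deleting volumes disrupts scaling.

Check that the difference survives regressing out trial responses. If children cannot stay still at rest, a calm abstract video helps, though it changes your baseline. Two ten-minute runs reach slower timescales, but suit only very settled children. Pilot with about five children, and schedule breaks to chat between runs.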